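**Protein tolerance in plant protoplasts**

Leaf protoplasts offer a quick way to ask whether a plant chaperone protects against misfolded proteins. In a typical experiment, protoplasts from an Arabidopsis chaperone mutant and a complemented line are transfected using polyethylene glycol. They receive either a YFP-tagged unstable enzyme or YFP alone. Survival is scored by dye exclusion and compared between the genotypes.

Include, for each genotype, protoplasts given polyethylene glycol without DNA. Divide the viable fraction for every construct, YFP included, by this baseline.

Dividing straight away by YFP assumes that it is harmless, but chaperone-deficient cells may die from overexpression itself. Their reference value then drops, masking both the mutant's weakness and the benefit of complementation.

Evidence for this comes from limited work in fibroblasts, so test your exact lines. Use YFP as the denominator only if it scores near one in both. Otherwise, retain the no-DNA baseline and present the YFP values too.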